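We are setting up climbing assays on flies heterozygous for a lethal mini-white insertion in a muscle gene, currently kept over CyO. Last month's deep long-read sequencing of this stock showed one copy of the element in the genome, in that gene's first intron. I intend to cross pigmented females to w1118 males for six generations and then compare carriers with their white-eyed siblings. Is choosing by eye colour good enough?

Yes, it is. Eye colour misleads when a stock contains a second marked insertion that separates during crossing. In that case both may be homozygous lethal, the intended one may be paler, and the wrong line may even overexpress the target, so every shade needs its own line and a junction PCR. Your sequencing found a single copy at the intended site, so pigment follows your allele.

Go ahead with your plan. Cross the stock to w1118 and collect pigmented, straight-winged virgin daughters. Mate a group of them to w1118 males, and repeat for your six generations. Keep passing the insertion through females, because males lack the meiotic recombination needed to replace the surrounding chromosome. You can pool the carriers, and modest differences in colour with age or sex are no reason to split them.

For the assay, take pigmented and white-eyed siblings from the same vials and match them for age and sex. Rear them at a consistent density, use several independent vials, and test at the same time of day.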